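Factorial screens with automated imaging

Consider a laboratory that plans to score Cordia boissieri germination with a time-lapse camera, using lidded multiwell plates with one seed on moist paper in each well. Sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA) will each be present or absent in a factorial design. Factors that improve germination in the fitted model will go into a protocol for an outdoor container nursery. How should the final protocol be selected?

A lidded well is a small closed dish, and a model fitted to such wells describes germination under those conditions. More images or replicates cannot reveal what happens in watered, draining soil. In C. boissieri, adding acid or IBA to GA can depress germination in dishes, even though the three together give around five times the emergence of GA alone outdoors. Selecting factors from the plates could therefore discard the best nursery treatment.

Give the design a container arm, drawn from the lot intended for production, since the reversal is not established across lots. On the same day, start four groups in both plates and nursery containers: untreated, GA, acid plus GA, and all three. Allow about 70 seeds per group in each setting. Apply acid first, GA second and IBA last, and record emergence for two months or longer.

Remove IBA if acid plus GA equals the full treatment in soil, and remove acid too if GA alone equals it. Where the two rankings agree, plates are adequate for that lot. Where they differ, write the protocol from the containers.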